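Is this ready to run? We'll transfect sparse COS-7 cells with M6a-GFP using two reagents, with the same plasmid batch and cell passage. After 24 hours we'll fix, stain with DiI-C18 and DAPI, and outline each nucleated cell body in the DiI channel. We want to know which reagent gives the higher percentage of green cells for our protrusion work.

Most people would ask first about DNA quality, but sharing one plasmid batch takes care of that.

What caught my eye was a general stain applied to cells whose membranes you are remodelling. A total comes out low whenever it includes variants that the probe can't recognise. Sugar analysts, for instance, undercount terminal galactose when a capped chain resists their test enzyme. Similarly, DiI can leave M6a's thin tubules partly invisible, reducing their apparent number and length.

That may well happen on your coverslips, but your total is a number of cells. Each has one nucleated body, green or not, however many of its tubules go unseen. Neither the numerator nor the denominator changes, so run it as written.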